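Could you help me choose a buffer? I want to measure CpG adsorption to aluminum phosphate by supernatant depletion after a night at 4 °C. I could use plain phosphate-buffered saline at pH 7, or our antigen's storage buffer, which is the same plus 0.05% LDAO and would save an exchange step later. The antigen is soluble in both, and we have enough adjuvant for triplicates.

Your assay treats everything absent from the liquid as attached to the solid. That overcounts whenever another ingredient can pull the analyte down. Microbiologists run into this with Congo red: the antibiotic gentamicin can precipitate the dye, and the loss passes for binding to bacterial polysaccharide.

For you, the dye is CpG and the troublesome additive is LDAO. You could report partial adsorption to an adjuvant whose negative charge should largely repel CpG.

Take the plain saline. Although mostly neutral at pH 7, LDAO at 0.05% can remove unbound CpG at physiological salt, apparently by precipitation, while the liquid stays clear. It can deplete your aluminum-free control as well. Experience varies between labs, so compare CpG alone in both buffers, mixing for two hours, chilling overnight and spinning before reading A260. When you introduce antigen, calculate the LDAO carryover and recheck against a detergent-free reference, because even 0.001–0.004% can accompany losses with antigen present.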